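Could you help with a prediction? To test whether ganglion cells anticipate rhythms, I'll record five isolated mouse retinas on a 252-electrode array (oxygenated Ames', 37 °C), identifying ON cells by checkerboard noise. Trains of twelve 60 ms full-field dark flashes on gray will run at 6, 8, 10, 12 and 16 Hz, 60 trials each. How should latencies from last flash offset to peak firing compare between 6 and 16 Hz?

At 16 Hz the period is 62.5 ms, so 60 ms flashes leave only 2.5 ms of gray between them. Mouse photoreceptors integrate over tens of milliseconds and will largely smooth those gaps away, even if your display can draw them. That train is effectively a single dark step lasting about 750 ms. At 6 Hz, the gaps are about 107 ms, giving twelve distinct flashes over 1.9 seconds.

For cells that time their response to the omitted flash, you would normally predict a latency about 104 ms longer at 6 Hz than at 16 Hz, the difference between the periods. A modest luminance mismatch might only perturb that relationship, but here the dark fraction rises from 36% to 96%, and the fast train has almost no rhythm left to anticipate.

At 16 Hz, expect an ordinary ON response to the return to gray, with timing set by the cell's kinetics and its adaptation to the dark step. It may well peak earlier than an omitted-flash response at 6 Hz, but the difference need not be 104 ms and would not demonstrate anticipation.

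Shorten the flashes to about 30 ms, leaving a 32.5 ms gap at 16 Hz, and verify the waveform with a photodiode. Include trains matched for mean luminance and steady dark steps matched for duration. Then test whether latency rises with period at a slope near one for the trains alone.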